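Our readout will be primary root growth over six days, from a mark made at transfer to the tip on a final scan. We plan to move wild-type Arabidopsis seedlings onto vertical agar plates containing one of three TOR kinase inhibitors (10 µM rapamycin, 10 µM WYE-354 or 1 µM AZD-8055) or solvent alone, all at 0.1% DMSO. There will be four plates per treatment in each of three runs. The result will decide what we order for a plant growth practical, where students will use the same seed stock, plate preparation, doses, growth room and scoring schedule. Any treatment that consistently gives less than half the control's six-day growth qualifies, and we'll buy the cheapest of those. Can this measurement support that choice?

Let's see what could make a treatment pass or fail misleadingly. Seedlings will have different root lengths at transfer, but you're measuring from a mark, so earlier growth isn't counted. DMSO is the same throughout, and the controls get the same handling. Four plates in each of three runs should also show whether something as large as a halving is repeatable.

Rapamycin gives me pause, because Arabidopsis often responds weakly to it. It needs FKBP12 to inhibit TOR, and the plant's own version does that job poorly, whereas the other two compounds act directly at the ATP site. The doses differ too, and so might uptake, solubility and stability in agar. A weak result therefore wouldn't tell you that TOR is unimportant, or which compound is intrinsically most potent. But does that affect the order? The students will use the same seeds, doses, plates and room, so a compound that fails for any of those reasons should fail for them too, and you'd be right to reject it.

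What about timing? A six-day total can't distinguish steady slow growth from early arrest followed by recovery. Still, the students will score on the same schedule, so that total is exactly what you need to predict. Likewise, some inhibition could be off-target, but your purchasing rule asks only for reduced growth.

Then there's whether you can measure long and short roots equally well. Controls might add five or six centimetres, which fits on a usual square plate. Even if they were cramped, that would make the inhibitors look weaker, and the class would have the same limit. Strongly inhibited roots will have more proportional error, but a millimetre hardly matters against a cutoff measured in centimetres. Anything hovering around half would fail your requirement for consistency.

So yes, this measurement supports the choice, because you're rehearsing the very result the students need to get. Run it as planned and buy the cheapest treatment that qualifies.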